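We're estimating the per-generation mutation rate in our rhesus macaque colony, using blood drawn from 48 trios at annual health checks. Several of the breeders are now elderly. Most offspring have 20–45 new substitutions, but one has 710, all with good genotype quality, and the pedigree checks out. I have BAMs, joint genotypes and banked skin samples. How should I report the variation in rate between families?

Keep that animal out of the rate estimate until you have seen where its 710 calls lie. A breeder's blood can be overtaken by cells lacking part of a chromosome. Ordinary variants transmitted on that segment then score as new, with excellent genotype quality, so taking the count at face value would inflate both your mean and your variance.

Count the calls in windows along each chromosome. If one stretch holds most of them, compare the sire's and dam's ratios of heterozygous to homozygous sites there with those of other colony members. Related breeders can leave long homozygous tracts in their descendants, so also look for reduced depth and a few reads bearing the offspring's alleles. Then genotype the suspect parent's banked skin. Heterozygous calls there establish inheritance. This direct test is worthwhile because the pattern is known from a few human families, and its frequency in macaques is uncertain.

Finally, exclude the stretch from both the count and the callable genome. If the resulting rate fits the parents' ages, this family provides no evidence of faster mutation.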